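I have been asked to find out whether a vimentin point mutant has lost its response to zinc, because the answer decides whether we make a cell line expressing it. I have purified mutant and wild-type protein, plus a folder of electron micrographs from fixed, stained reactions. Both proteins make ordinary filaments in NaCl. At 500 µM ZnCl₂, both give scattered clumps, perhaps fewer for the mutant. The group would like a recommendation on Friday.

I should assemble both proteins directly on glass slides and compare them, unwashed, by differential interference contrast before recommending anything. Wild-type vimentin can form long, thick bundles in zinc while its grids look almost bare, even after fixation. Counting clumps could therefore mean comparing leftovers. Loss during grid preparation is the probable reason, though it has not been demonstrated.

1. I will bring each protein to 10 µM in 5 mM PIPES, pH 7.0, with 0.1 mM DTT.
2. On the slide, I will mix 5 µL of protein with 5 µL of ZnCl₂ at double the intended concentration. My titration will include 500 µM and 2.5 mM final, with wild type at 2.5 mM as the positive control.
3. After 15 minutes under a coverslip at room temperature, without drying, I will scan broadly before zooming in.
4. Control slides will have 150 mM NaCl, no added salt, or zinc without protein. I will also stain fresh grids of both salt conditions, since NaCl filaments are too thin to resolve optically.
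5. To compare amounts assembled, I will spin parallel reactions at 100,000 × g for 30 minutes and run pellets beside supernatants on a gel.
6. To identify the fibres, I will label each protein with tenfold molar excess FITC for 15 minutes, desalt, mix 1:4 with unlabelled protein, and repeat the assembly for confocal imaging.
7. Separate unlabelled reactions will get 1 mM Zinquin acid before covering, with excitation near 360 nm and collection at 450–520 nm. Treating 500 µM zinc reactions with 1 mM TPEN for 30 minutes should dim that signal and disorganize reversible fibres.

If wild type bundles and the mutant repeatedly does not, I have a defect worth pursuing. If both bundle alike, the folder gives no reason to make the line. Either way, I must tell the group that these doses far exceed free zinc in cells.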